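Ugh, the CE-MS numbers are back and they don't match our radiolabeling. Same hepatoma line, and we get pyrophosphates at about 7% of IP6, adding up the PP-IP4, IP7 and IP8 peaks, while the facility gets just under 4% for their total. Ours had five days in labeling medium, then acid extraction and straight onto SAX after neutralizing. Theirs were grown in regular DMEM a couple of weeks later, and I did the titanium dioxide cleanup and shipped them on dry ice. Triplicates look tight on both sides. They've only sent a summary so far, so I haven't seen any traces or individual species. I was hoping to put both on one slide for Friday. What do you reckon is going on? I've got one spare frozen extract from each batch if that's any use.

My best bet is a real difference between the cultures. Labeling medium is usually low in inositol, and pyrophosphates also shift with phosphate, serum and confluence. Tight triplicates won't reveal a batch effect.

There are four other candidates:

- The totals may include different species. The facility may have omitted PP-IP4 or found IP8 below quantification, so compare IP7/IP6 alone.
- Your PP-IP4 peak may be mostly real but inflated by an unidentified co-eluting species. Check that your window also excludes the minor IP5 peak just before it. If the gap lies in PP-IP4, digest a little labeled spare with DIPP1 to estimate how much is pyrophosphate in your line.
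- Cleanup may have lost or hydrolyzed pyrophosphates. Keep the acid steps cold and short, and add isotopic standards before the beads, since later addition won't correct for losses.
- SAX background or IP6 tailing may inflate your small peaks, so recheck the baselines.

Ask today for traces, individual species, quantification limits and which internal standards they used. That may settle it without touching the spares.

If IP7/IP6 still disagrees, split your labeled spare, put half through titanium dioxide, and run both halves on SAX. A fall toward 4% implicates the cleanup. If nothing changes, grow parallel dishes in labeling medium, with and without tracer, and harvest together for both methods. Save the unlabeled spare for a CE-MS repeat.

For Friday, show them side by side, labeled with method, medium and species counted, and say that they came from separate cultures. Agreement within twofold is respectable under those conditions.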